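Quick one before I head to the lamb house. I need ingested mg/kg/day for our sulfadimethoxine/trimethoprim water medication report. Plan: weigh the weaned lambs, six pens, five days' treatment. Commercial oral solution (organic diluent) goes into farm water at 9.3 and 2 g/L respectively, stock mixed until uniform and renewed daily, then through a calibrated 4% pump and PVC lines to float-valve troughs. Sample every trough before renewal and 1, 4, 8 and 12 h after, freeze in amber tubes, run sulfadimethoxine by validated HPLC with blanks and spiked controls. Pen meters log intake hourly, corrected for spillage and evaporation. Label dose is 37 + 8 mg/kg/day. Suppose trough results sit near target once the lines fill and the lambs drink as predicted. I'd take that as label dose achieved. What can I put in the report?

Your arithmetic works: a 4% dilution gives 372 mg/L sulfadimethoxine and 80 mg/L trimethoprim, which meets the label dose if lambs drink about 100 mL/kg/day. Pump error, line filling and dilution by water already in the troughs should all show up in your sampling. Spillage and evaporation are corrected for, and daily renewal with frozen amber samples makes degradation a minor concern. Pen meters support pen averages, which is adequate here.

The weak step is letting sulfadimethoxine stand in for both drugs. Trimethoprim dissolves in water to only roughly 0.4 g/L, and your stock asks for about five times that. The organic diluent keeps it dissolved in the bottle, but loses much of that power when mixed with farm water. Acidity would help trimethoprim, yet these formulations are generally alkaline to keep the sulfonamide dissolved. Trimethoprim could therefore crystallise and settle in the stock tank while sulfadimethoxine reaches the troughs exactly on target.

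Mixing until uniform does not exclude this, because a fine suspension can look even and then settle over hours, well within your renewal interval. The final 80 mg/L is comfortably soluble, but that only helps if the drug gets through the pump. Depending on where the intake sits, lambs could receive too little for most of the day or occasional concentrated pulses. Residual solvent might prevent this, but your assay cannot tell you whether it has.

I would report pen-average sulfadimethoxine intake, calculated from measured concentrations and the matching metered volumes divided by pen liveweight, and call it consistent with the label dose if results fall as you expect. My one change is to assay trimethoprim in those same trough samples before claiming the combined dose. Until then, write that trimethoprim was nominally supplied at 8 mg/kg/day and that its delivery was not verified. I am confident the sulfadimethoxine result cannot establish both doses, and think precipitation is a substantial risk, though I cannot predict the size of any shortfall.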